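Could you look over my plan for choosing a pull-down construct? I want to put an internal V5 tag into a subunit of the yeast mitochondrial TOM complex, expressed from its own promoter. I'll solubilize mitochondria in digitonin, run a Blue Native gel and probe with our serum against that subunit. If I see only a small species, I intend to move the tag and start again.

Before recloning, probe a twin blot with anti-V5. For the bacterial channel P66, overproduced with c-Myc insertions, antiserum overlooks one mutant's intact complex that the tag antibody finds, and the tag antibody overlooks a different mutant. That may not carry over to normally expressed TOM, but it would make you abandon a construct that assembles. Include expression-matched wild type and a deletion strain, or a depleted one if the subunit is essential. Test protein import independently. Move the tag on assembly grounds if both antibodies find only small species while wild type is fully assembled.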